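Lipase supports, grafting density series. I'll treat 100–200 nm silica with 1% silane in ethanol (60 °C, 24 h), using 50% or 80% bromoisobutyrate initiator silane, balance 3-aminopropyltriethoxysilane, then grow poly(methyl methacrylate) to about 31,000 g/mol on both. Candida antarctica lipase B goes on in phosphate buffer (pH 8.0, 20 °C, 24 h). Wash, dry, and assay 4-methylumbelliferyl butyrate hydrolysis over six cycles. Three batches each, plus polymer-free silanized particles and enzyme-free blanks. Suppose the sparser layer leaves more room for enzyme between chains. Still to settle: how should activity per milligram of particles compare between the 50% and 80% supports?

The 50% support should be more active per milligram. With chain length matched, fewer chains leave more accessible room for lipase and add less inert polymer mass.

However, aminosilane also rises from 20% to 50%, so could wettability be driving the difference? That would require the amines to form much of the exposed surface. Aminopropyl groups are under 1 nm long, whereas chains of about 310 units should give a layer roughly 5–20 nm thick at ordinary brush densities. Both initiator fractions are ample for continuous coverage, and the polymer collapses over the silica in buffer. Both supports will therefore present essentially poly(methyl methacrylate), with similar wetting. Any protonated amines still reachable would tend to attract the negatively charged lipase at pH 8, so they would not reverse the order.

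The expectation holds: the 50% support should give higher activity per milligram of particles than the 80% support, because it accommodates more accessible enzyme. Compare blank-subtracted initial rates across the three batches at each cycle.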